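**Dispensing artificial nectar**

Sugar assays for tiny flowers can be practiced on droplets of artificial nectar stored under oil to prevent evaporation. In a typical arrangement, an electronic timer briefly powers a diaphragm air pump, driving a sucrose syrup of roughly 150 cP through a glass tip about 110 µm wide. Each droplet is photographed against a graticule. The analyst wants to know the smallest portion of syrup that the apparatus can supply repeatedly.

Small portions call for the strongest drive and the briefest pulse that works. Although a slow, gentle push sounds more precise, the pump must first raise the line above the capillary threshold. Weak drive probably crosses it at an uncertain moment, and even with water the longer pulses needed roughly double the minimum. Thick syrup may not dispense reliably at all below full pressure.

Set the pump to maximum, omit any restrictor and try 10 ms. Make several droplets and obtain their volumes from their diameters as V = πd³/6. If every shot succeeds, reduce the duration in 1–2 ms steps until delivery becomes irregular, then step back. If the syrup fails to emerge consistently at 10 ms, lengthen the pulse instead, still at full pressure. Confirm the shortest stable setting with a fresh series.

Viscosity raises the floor, so plan for something like 70 nL, about three times the value for water. This figure is only thinly supported, and each combination of syrup and needle needs its own calibration.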